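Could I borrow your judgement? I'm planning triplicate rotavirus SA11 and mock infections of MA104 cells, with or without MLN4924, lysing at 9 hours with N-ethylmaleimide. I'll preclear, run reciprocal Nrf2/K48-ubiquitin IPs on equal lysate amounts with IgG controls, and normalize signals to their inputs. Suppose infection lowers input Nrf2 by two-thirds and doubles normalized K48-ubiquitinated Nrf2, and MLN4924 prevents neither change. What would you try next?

The obvious reading is that infection promotes K48 ubiquitination and loss of Nrf2 without needing neddylated cullins, including Keap1–Cul3.

Could dividing by a smaller input manufacture that doubling? Your raw ubiquitinated signal would be about two-thirds of mock, from one-third as much Nrf2. That is a real doubling per molecule, provided recovery tracks input. It would mislead if the Nrf2 antibody were saturated and captured equal amounts from both lysates. But Nrf2 is scarce, so that is unlikely, and the reciprocal K48 pulldown wouldn't share that artefact. With both directions agreeing above IgG background, I'd accept the increase.

So I'd go after the mechanism. In your existing lysates, confirm that MLN4924 removed neddylated Cul3 and raised mock Nrf2. Then add MG132 late in infection, expecting Nrf2 to recover and its ubiquitinated forms to accumulate. Next, knock down candidate non-cullin ligases, starting with HRD1, with Keap1 knockdown for comparison. The reading that holds is increased Nrf2 ubiquitination, probably through a cullin-independent ligase.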